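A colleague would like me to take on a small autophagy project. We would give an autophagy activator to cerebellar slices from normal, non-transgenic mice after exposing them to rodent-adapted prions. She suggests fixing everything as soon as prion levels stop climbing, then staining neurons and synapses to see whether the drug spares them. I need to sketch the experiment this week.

Fixing at the plateau looks too early. RML levels off in CD1 slices around day 77, whereas neuronal and synaptic staining drops detectably only near day 140, likely because replication keeps a living mouse's pace and degeneration comes weeks afterwards. I need to locate that drop in our cultures. I'll compare infected slices with same-age mocks and a known anti-prion treatment on days 84, 112, 140 and 168. Once I see loss that treatment prevents, I'll add the activator, with days 140–168 pencilled in.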